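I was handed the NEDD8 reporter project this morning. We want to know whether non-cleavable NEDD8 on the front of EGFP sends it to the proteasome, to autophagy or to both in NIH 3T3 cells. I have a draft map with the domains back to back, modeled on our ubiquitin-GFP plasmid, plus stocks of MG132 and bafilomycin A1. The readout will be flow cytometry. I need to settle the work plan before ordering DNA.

A cell's green signal arises from the number of reporter molecules multiplied by the light each gives, on top of autofluorescence. With NEDD8 directly ahead of EGFP, the light per molecule is very low in mammalian cells. I could stabilize the protein, see almost no shift, and wrongly dismiss a whole pathway. Our ubiquitin plasmid is a misleading template because that fusion fluoresces well.

First, and above all, I will add an eight-residue spacer, which should recover the signal without sacrificing fast turnover. I will order two versions if we can afford them. I won't abandon a spacer just because it contains a lysine.

Second, I will replace precursor glycines 76 through 78 with alanines to prevent most processing. On GFP blots with and without inhibitors, I want the fusion near 36 kDa and little free GFP near 28 kDa. That only tells me it is intact.

Third, I need enough protein to judge whether it glows. I will block ubiquitin E1 in our 3T3 cells with 10 µM MLN7243 for two to three hours, since I expect only a doubling or tripling from blocking either degradation route alone.

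Fourth, I will split each sample between the cytometer and a blot in the linear range. My brightness value is the treated-minus-untreated mean fluorescence over the treated-minus-untreated band intensity. A trusted fluorescent, destabilized GFP gets the same treatment and goes on the same membrane. If mine falls severalfold short, I will try another spacer or answer the question with blots.

Fifth, I will blot a cycloheximide chase, looking for a half-life comparable to the direct fusion's half hour or so.

Finally, I will blot any condition that looks negative by flow, especially bafilomycin. The rescue has only been shown with E1 inhibition in a single mouse line, so I cannot assume it covers our conditions.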